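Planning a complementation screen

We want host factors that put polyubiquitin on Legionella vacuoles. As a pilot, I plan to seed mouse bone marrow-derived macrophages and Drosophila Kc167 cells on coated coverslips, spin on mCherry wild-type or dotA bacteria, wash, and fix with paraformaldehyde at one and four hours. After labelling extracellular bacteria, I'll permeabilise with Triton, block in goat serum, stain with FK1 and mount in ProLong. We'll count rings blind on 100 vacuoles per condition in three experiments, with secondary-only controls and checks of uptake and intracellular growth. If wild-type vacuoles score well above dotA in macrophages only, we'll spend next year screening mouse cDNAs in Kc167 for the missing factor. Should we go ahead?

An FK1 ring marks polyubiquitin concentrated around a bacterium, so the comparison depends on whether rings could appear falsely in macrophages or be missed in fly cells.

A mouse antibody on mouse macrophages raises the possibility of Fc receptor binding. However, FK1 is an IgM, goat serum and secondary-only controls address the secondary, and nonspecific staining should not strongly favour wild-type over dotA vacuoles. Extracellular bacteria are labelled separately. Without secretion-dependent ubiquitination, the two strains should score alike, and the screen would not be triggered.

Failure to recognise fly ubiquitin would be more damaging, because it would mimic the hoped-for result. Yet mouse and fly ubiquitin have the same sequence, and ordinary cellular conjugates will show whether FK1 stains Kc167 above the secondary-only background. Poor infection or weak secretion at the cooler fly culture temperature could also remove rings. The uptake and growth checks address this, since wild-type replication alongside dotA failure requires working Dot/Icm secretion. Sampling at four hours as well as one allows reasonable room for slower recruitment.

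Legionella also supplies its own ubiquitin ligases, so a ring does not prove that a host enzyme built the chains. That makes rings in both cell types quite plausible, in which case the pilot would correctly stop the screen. A macrophage-only result is harder to read, because nothing in the pilot shows that a ring could be seen in Kc167 if it were there. What would it have to stand out against? The same cellular conjugates that prove FK1 works also surround the vacuole, and their abundance need not match between hosts. A coat that is obvious against dim macrophage cytosol could be invisible against bright fly cytosol. Wild type would then score like dotA despite normal uptake and growth, and the secondary-only control would stay clean because this background requires FK1. Labs disagree about such masking, and evidence in Kc167 is slight, but it could send a year's screen after a factor that is not missing.

The pilot should begin with intact cells, adding a comparison of rim and adjacent cytosol intensities in both hosts at identical, unsaturated settings. If fly cytosol would obscure a macrophage-strength ring, isolate vacuoles from both cell types by gentle, detergent-free breakage before staining, and score at least 100 with a surrounding membrane per replicate. A gap that closes because fly rings appear points to masking. Only a gap that persists without obscuring background, with macrophage vacuoles still positive and dotA negative, would support the screen.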